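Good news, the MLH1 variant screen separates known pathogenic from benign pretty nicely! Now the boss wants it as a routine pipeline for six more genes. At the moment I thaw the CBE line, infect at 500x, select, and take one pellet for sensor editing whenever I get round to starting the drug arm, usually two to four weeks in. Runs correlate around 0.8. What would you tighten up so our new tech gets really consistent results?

I'd fix the timing first, as each drug arm currently starts from a different population. With a constitutive CBE, measured editing can fall and replicates diverge from about three weeks despite good coverage, possibly because cells with little editor activity take over. Timing may differ in your line, so run one sensor time course in duplicate at days 7, 10, 14, 17, 21 and 28, then lock in the earliest day near the plateau. Day 14 is a reasonable default. If days 10 to 17 agree, pool their sensor reads within each replicate to reduce noise. Take pellets on the fixed day and from both treated and untreated arms after a fixed number of untreated doublings.

Next, standardise the editor line, since expression drifts with passage. Bank a large, validated batch, use a fresh vial per run, maintain editor selection and infect at a set time after thawing. Use one titred virus batch per library at about 30% transduction, with two or three independent infections. Hold 500x through every split and the PCR, and fix the seeding density, drug lot and dose.

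Give every library the same editing controls and neutral guides, plus stop, splice and known benign controls for its gene. Pilot each gene with these, as MLH1's drug conditions may not transfer.

Finally, give your tech a dated checklist with pass criteria from your best runs, covering control editing, pathogenic versus benign separation and replicate correlation (aim for about 0.9). Have them repeat MLH1 first. If scheduling is the obstacle, freeze cells at full coverage on the fixed day and standardise recovery for every run.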